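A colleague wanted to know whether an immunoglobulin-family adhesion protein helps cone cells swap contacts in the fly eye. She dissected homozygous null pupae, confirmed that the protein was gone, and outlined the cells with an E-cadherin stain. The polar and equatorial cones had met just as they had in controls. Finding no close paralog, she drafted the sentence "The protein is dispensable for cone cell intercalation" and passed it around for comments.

Her staining is sound, but the sentence claims too much. Competing junctions can respond to which cells adhere more strongly, and an eye lacking the protein throughout may keep that balance. Neither a confirmed null nor the lack of a paralog addresses this.

She should induce small, marked FLP/FRT clones of that allele and genotype all four cones and both primary pigment cells in each ommatidium. The pigment cells matter because the protein could act at the rim of the cone group. Above all, she should tabulate ommatidia separately by which cells are mutant: one or both anterior and posterior cones, one or both polar and equatorial cones, or one or both pigment cells. A pooled figure could bury a strong effect.

After wild-type cones finish, she should report the fraction of each class that retains the old junction, stalls at a four-way vertex, or sorts abnormally, alongside wild-type ommatidia from those retinas and her homozygotes. For now, she can write, "Cones intercalated normally when every cell lacked the protein; effects of differences between neighbors have not been tested."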